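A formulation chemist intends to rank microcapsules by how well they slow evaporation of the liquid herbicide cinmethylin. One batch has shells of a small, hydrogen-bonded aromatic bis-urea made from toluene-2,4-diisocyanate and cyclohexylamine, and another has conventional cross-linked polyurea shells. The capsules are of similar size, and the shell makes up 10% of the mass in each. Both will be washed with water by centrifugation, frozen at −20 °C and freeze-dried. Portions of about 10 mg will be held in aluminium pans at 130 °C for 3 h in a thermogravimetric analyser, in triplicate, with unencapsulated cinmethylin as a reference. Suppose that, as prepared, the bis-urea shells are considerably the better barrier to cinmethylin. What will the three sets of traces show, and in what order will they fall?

If this ranking came out wrong despite tidy triplicates, I would suspect that the shells had changed before or during measurement, which the free-liquid reference couldn't reveal. Could the bis-urea melt at 130 °C? Noncovalent doesn't mean low-melting. Rigid aromatic bis-ureas form dense hydrogen-bonded arrays and typically melt or decompose at roughly 200 °C or above. They also dissolve poorly in weakly polar liquids such as cinmethylin. Losing the shell would require a very large melting-point depression, which I think unlikely.

Working further back, I wonder whether freezing and drying could crack the more brittle shell. The core is an oil, however, so it doesn't expand as freezing water does, and it is too involatile for much to leave during cold drying. Erasing a considerable barrier advantage would take widespread, selective breakage. Some damage is possible, but I have no strong reason to expect that much. It would show as oily powder and an early loss at nearly the free-liquid rate.

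I therefore expect unencapsulated cinmethylin to lose mass fastest, roughly linearly while it covers the pan, with much or all of it gone in three hours. The cross-linked polyurea capsules should come next, and the bis-urea capsules should give the shallowest trace and retain the most mass. Either batch may show a small initial drop from moisture or surface oil. I would normalise losses to cinmethylin content, since fully emptied capsules leave about 10% residue. The ranking should reflect the better bis-urea barrier, although these rates won't be field evaporation rates.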